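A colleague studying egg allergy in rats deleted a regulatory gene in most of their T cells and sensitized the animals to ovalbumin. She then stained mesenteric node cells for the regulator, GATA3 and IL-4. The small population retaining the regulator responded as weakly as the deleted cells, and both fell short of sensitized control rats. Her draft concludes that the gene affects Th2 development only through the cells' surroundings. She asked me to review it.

Cells that induce one another with their own IL-4 can fail together when most lose a needed gene. Her undeleted cells may simply lack that signal, so the match cannot exclude an intrinsic requirement.

I advised making chimeras with equal parts mutant and wild-type marrow, marked to distinguish both donors from the host. After reconstitution and sensitization, she should compare the donors' GATA3+ IL-4+ frequencies within each rat. Wild-type cells must respond robustly; otherwise she needs less mutant marrow. A persisting mutant deficit would be intrinsic, whereas recovery of both would support her draft.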